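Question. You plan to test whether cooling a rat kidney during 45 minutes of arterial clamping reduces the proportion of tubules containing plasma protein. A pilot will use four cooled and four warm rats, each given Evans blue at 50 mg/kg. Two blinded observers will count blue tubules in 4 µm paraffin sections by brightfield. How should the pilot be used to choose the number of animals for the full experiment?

Model answer. The calculation will rest on an endpoint that assumes a label conspicuous in an intact organ is also detectable in a thin, processed section. When that assumption fails, possibly through the short optical path or loss into processing fluids, every group scores near the floor. The means and variances then describe the detection limit, and replication cannot recover the missing difference.

Blue tubules are such an endpoint. Qualitative evidence in this model shows that escaped dye can go unseen at this dose, even in a dark blue kidney. Warm and cooled rats could both score almost nothing, so the pilot would suggest either that cooling is useless or that an enormous sample is needed.

The endpoint must be changed first. In these sections Evans blue marks blood that entered after injection, and leaked protein should be mapped by immunostaining albumin. Apply rabbit monoclonal anti-albumin at 1:1000 overnight at 4 °C, peroxidase secondary at 1:400 for 50 minutes and DAB for five, with endogenous peroxidase quenched and no-primary and DAB-only controls on injured tissue. Count tubules with luminal or diffuse cytoplasmic staining, and check for agreement with the colour of the bisected kidney. Then obtain one percentage per rat for a prespecified zone, and calculate group size from the between-rat variation in those albumin scores and the smallest reduction worth detecting.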